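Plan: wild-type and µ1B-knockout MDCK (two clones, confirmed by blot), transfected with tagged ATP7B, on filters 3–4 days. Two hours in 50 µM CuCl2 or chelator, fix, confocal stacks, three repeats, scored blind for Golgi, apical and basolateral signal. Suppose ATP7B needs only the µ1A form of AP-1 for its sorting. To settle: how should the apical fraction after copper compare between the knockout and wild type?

I start from what the knockout removes. MDCK cells have both AP-1A and AP-1B, which differ in their medium subunit. Deleting µ1B removes AP-1B, which mainly sorts certain basolateral cargoes in recycling endosomes, and leaves AP-1A in place. If ATP7B needs only µ1A, it keeps the machinery for Golgi retention in low copper and for its normal response when copper rises.

My main worry is whether the knockout might polarize badly, lowering the apical score for reasons unrelated to ATP7B sorting. That would require leaky junctions or a poorly defined apical domain across much of the monolayer. But epithelial cells can polarize without µ1B: LLC-PK1 cells and kidney proximal tubule cells naturally lack it and still form tight junctions and distinct apical surfaces. The expected defect is misplacement of particular basolateral proteins. Three to four days on filters is normally enough for confluent MDCK cells, and two clones help expose a clonal oddity. ZO-1 and gp135 staining would confirm the domains, but I don't expect a general collapse.

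I also wonder whether misplaced basolateral proteins could alter copper uptake enough to weaken the stimulus. Uptake would have to fall substantially to leave ATP7B in the Golgi after two hours in 50 µM copper, which is a generous dose. That seems unlikely, and the Golgi score would reveal it.

So I expect the apical fraction after copper to be about the same in both knockout clones as in wild type. ATP7B should sit mainly in the Golgi with chelator and move to the apical membrane and subapical vesicles with copper, with no meaningful gain in basolateral signal. That result would show that µ1B is dispensable, although it would not by itself prove the requirement for µ1A.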